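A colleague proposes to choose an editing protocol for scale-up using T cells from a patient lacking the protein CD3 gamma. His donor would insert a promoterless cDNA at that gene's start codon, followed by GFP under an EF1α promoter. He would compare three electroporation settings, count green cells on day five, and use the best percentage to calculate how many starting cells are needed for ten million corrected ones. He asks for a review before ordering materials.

The calculation depends on green cells making CD3 gamma, which this plan never measures. GFP has its own promoter, whereas the cDNA needs the native one. In SAP-deficient patient T cells, a similar donor at SH2D1A, with EFS driving GFP, turns about half the cells green without restoring SAP. It remains open whether his gene shares that problem. If so, he could produce ten million green cells with hardly any corrected.

He should first edit a small batch of patient cells, with donor-only, unedited and healthy controls, and stain specifically for CD3 gamma after about five days. Matching fractions that require nuclease, with healthy protein levels per cell, justify his plan. Similar fluorescence without nuclease calls for a later measurement.

If nuclease-dependent green cells lack the protein, he should sort them and quantify insertion junctions by digital PCR. Rare junctions call for better targeting. With common junctions, the first thing to try is removing the internal promoter, linking GFP to the cDNA through a P2A peptide and restaining.

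He should size the batch from the protein-positive fraction.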